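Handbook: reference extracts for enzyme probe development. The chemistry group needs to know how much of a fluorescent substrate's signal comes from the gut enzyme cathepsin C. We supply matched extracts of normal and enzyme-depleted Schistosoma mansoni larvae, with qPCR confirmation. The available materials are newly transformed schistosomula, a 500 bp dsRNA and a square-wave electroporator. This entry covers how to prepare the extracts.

1. Soak about 400 larvae in 1 ml containing 30 µg/ml dsRNA for six days, without a pulse. Sustained exposure drives silencing, probably through feeding that begins soon after transformation, and usually removes over 75% of gut or tegument transcripts.
2. Save washing for harvest. Electroporating and washing immediately seems cleaner, but it leaves 85–100% of a gut transcript and about half of a tegument transcript. The remaining enzyme would make a selective substrate appear nonselective.
3. Use Basch Medium 169 with 5% serum, because survival over a week is poor in RPMI.
4. Treat the reference culture identically with irrelevant dsRNA, so that general effects of exposure cancel.
5. On first use, run a pulsed, washed pair alongside the soaked pair. This advice rests on limited evidence, and reports from other groups vary.
6. Confirm depletion with primers outside the dsRNA region, since residual template can mimic surviving transcript. Check untargeted transcripts and use an established activity assay before releasing extracts, because protein can outlast its message.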